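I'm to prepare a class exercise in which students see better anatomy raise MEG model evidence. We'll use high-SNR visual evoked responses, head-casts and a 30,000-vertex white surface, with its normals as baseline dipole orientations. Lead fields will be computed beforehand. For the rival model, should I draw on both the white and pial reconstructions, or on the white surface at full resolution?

Building forward models could eat up the lesson, but that will be done in advance. What bothers me is that the demonstration needs a measurement to tell two models apart. If they differ by less than it resolves, they will tie, however much more care went into one.

Full-resolution normals turn the dipoles by only about 10°, and even good MEG needs roughly 15°. That is probably why they bring no gain, and my students would leave believing that orientation is irrelevant. Link vectors, joining white to pial vertices, turn them by about 25° and usually improve fit.

So I'll use both surfaces. I'll decimate one, retain the same vertices in the other and copy the triangulation. Each white vertex gets a unit vector towards its pial partner, followed by new lead fields. Since the supporting evidence is limited, I'll rehearse on the class data, looking for a free energy more than 3 above baseline.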